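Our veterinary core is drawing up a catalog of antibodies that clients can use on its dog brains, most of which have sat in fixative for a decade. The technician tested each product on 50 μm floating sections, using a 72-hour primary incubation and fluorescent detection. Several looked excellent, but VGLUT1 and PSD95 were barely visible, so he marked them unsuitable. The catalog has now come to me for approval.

Those two rejections are premature. A single exposure tends to underestimate how many antibodies work after years of fixation, and faint ones often become usable when simply supplied again, without antigen retrieval or clearing.

Please retest both on adjacent sections, including the longest-fixed brain. First leave the sections in buffered saline under a 30-watt ultraviolet lamp for 18–24 hours, so that tissue fluorescence hides less of the signal. Permeabilize and block, then assign sections to one, two or three 72-hour rounds, shaken at 4 °C. Every round must start with freshly diluted primary, for which 1:200–1:250 is a reasonable choice. Finish with washes and two hours of secondary.

Using matched confocal settings and no-primary controls, find the smallest number of rounds that gives proper puncta from top to bottom, and enter that number in the catalog. Reject a product only after three rounds fail, then seek another against that target. Clients cutting at 100 μm should begin with three primary and two secondary applications and verify the depth reached. The evidence is limited and comes from human tissue, so your retest must establish whether it carries over to dogs.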